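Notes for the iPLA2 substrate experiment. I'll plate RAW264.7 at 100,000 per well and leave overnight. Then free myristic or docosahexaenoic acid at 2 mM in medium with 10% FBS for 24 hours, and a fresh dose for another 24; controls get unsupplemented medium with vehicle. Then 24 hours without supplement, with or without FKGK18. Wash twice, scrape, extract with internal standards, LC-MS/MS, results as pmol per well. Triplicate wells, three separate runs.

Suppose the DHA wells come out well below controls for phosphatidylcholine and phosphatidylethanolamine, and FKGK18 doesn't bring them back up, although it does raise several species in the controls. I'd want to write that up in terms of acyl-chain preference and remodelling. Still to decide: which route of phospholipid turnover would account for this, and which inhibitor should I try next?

Cells tolerate fatty acids when albumin binds most of the dose. Medium with 10% FBS contains roughly 30–40 µM albumin, with a handful of strong sites per molecule, so 2 mM is about a 50-fold molar excess and far beyond its capacity. The surplus DHA will disrupt membranes and peroxidise, and two doses will probably kill most of the cells. Myristate is also likely to precipitate and be toxic.

Dead cells leave with the washes, and internal standards don't correct for that. Low PC and PE per well would therefore most likely mean fewer cells, which also explains why FKGK18 works in controls but rescues nothing here. I can't infer acyl-chain preference or a turnover route, and another inhibitor won't help yet.

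Next, I'll titrate roughly 10–100 µM fatty acid complexed to BSA at about 3:1 or less, with BSA-matched controls, checking cell counts and viability throughout. Then I'll repeat FKGK18 at a tolerated dose, confirm DHA incorporation, and report species per cell and as mol% of class.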